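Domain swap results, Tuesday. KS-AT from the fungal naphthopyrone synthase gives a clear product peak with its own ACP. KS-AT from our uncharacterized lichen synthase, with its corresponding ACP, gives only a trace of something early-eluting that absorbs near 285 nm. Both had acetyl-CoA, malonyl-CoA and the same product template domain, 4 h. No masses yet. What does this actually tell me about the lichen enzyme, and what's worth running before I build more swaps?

It only tells you that the lichen pair works poorly under these conditions. My best bet is a short derailment product such as triacetic acid lactone, which elutes early and absorbs near 285 nm. That would suggest some extension, with the wrong starter, a mismatched product template (PT) domain or weak protein activity.

Run LC-MS first against a standard, looking for m/z 127 in positive mode, with no-KS-AT and no-ACP controls. Confirm that the ACP is holo and the KS-AT dimeric.

Then compare reactions with no PT, the lichen's own PT, and its releasing domain, since stalled chains can resemble inactivity. Add its SAT domain if absent, and try hexanoyl-CoA as starter. An excised ACP occasionally works poorly with its own KS, so if those fail, try your naphthopyrone ACP or, as a longer shot, E. coli holo-ACP, checking that each gets loaded. Hold the swaps until the lichen KS-AT works, using KS and PT phylogeny to predict the likely product.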